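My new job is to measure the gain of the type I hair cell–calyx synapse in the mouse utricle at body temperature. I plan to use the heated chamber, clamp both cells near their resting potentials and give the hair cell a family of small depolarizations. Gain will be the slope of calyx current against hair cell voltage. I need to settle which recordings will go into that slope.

Ordinarily I would keep any pair with a smoothly graded calyx response, but that doesn't prove I am clamping a hair cell. In young mouse crista near room temperature, at least some calyces go on giving such responses after the presynaptic seal is gone, and they look like nonquantal transmission. I don't know whether a warm utricle does the same, so I have to check. Replacing pipette K+ would be no guarantee, because one possible cause, a voltage shift outside the calyx, would work with any cation.

I will bracket each gain protocol with raw hair cell records, leaving leak subtraction and whole-cell cancellation off. Steps of ±10 mV around −100 mV should show membrane capacity transients and a seal better than 100 MΩ. Small steps won't adequately reveal voltage-gated currents, so I will add −130 to 0 mV in 10 mV increments and look for a nonlinear relation. If I load 4-AP, the seal and transients will have to decide.

I will fit slopes only to protocols with a passing record on each side.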